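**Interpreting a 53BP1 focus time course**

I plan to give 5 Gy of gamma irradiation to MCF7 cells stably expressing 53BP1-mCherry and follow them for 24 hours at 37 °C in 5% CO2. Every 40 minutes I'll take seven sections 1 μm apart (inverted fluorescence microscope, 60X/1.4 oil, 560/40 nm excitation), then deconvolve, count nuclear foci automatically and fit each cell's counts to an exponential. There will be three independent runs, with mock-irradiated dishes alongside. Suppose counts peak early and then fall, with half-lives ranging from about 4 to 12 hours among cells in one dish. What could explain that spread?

The most likely explanation is that the cells really differ in how quickly they resolve breaks, with cell cycle phase the leading candidate. An asynchronous dish contains G1 cells, which rely mainly on end joining, and S and G2 cells, which also use slower homologous recombination. Cells in S phase can also acquire new foci during replication, which lengthens the apparent half-life. Differences in repair protein levels, and in how many breaks are complex or lie in heterochromatin, can add to this. Counting and fitting noise will contribute some spread, especially in cells with few foci.

You might wonder whether mCherry bleaching could mimic repair by dimming foci below detection. However, you will take only about 260 exposures in 24 hours, a modest load at ordinary live-cell settings, and the cells keep making fresh protein. Cells in one dish also receive much the same illumination, so any fading would tend to shorten half-lives across the dish and is a poor explanation for a threefold range. Your mock-irradiated nuclei, imaged identically, will show how much fading there is.

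Read the spread as variation in the rate of focus resolution, and check that the distribution recurs across your three runs. To test the cell cycle explanation, film the cells for about a day before irradiation and plot each half-life against time since the last division, or add a geminin reporter in another colour.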